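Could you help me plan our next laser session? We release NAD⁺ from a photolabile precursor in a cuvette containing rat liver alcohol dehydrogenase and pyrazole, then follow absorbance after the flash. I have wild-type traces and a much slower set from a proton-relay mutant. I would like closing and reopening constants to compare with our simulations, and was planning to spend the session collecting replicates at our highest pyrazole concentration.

Spend the session comparing ligands. A flash eliminates mixing time, but pyrazole still captures the closed enzyme through proton loss and adduct formation after it binds. In your mutant, that first-order chemistry could set the pace however much you add.

First, prepare separate samples with pyrazole, trifluoroethanol and caprate. The second deprotonates without making an adduct, and the third is already charged. Match every sample with wild type.

Second, switch to protein fluorescence, using 295 nm excitation and 320–340 nm detection. Run controls for flash artifacts and light absorption by the precursor.

Third, vary both ligand (L) and released NAD⁺ (A). Reasonable starting points are 2 µM sites, 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol. Make sure photorelease comfortably outruns the enzyme.

Fourth, describe the rates with k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]). Remove the K_ia term if the data cannot define it, or use a hyperbola in A if L has no influence. Calculate mutant-to-wild-type ratios of k_lim and k_lim/K_A for each ligand. A steep drop with only one points to its own chemistry, whereas agreement among ligands means your present assay will do.

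Fifth, follow protons in parallel samples containing 10 µM phenol red in almost unbuffered sodium sulfate under nitrogen, reading at 559 nm. Subtract an enzyme-free flash, since photolysis can itself change pH. Suspect ternary-complex deprotonation if the slow, ligand-specific phase tracks proton release and quickens at higher pH.

Finally, numerically integrate E + A ⇌ EA ⇌ FA ⇌ FAL ⇌ FAX + H⁺, where F is closed enzyme, and fit all the fastest ligand's curves together. Assign each enzyme species a fluorescence factor. Take your constants from the EA ⇌ FA step instead of quoting k_lim, and verify the implied affinities against steady-state measurements. Above all, discard any model that needs substantially different closure constants for the other ligands.

Treat the answers as model-dependent when comparing them with simulations. The reasoning assumes that ligands bind after closure, it has had little testing across mutants, and your fastest ligand may remain partly limiting.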